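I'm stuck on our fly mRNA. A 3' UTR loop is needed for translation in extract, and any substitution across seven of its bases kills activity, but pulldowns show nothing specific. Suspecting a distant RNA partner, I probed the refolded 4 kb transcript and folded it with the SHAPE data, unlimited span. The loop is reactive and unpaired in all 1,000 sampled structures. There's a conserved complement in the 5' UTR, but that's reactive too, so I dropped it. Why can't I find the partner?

You may already have found it, as the conserved 5' UTR complement is still the best candidate. You probed refolded, naked RNA, whereas the contact may need extract proteins or form only transiently, leaving both sites reactive. The 1,000 structures aren't independent evidence, because your SHAPE data penalize that pairing, and standard sampling excludes pseudoknots, including kissing loops, whatever the span.

Test it by compensation in your translation assay:

- Choose two or three inactivating loop substitutions, and make the matching 5' changes alone and combined with them.
- Avoid creating upstream AUGs or changing the start context.
- Keep capping, poly(A) length and input equal, use subsaturating RNA, and check its stability.

If each single mutant fails, matched doubles recover and mismatched doubles don't, you have strong evidence for pairing. Partial recovery counts if it clearly exceeds both singles. If the 5' mutants fail without rescue, that site may also have a sequence requirement, so try other positions.

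While cloning, try blocking the 5' site with a 2'-O-methyl oligo, using a neighboring oligo to control for impaired scanning. You can also probe wild type and a loop mutant in extract, looking for increased 5' site reactivity in the mutant.

If the 5' mutations are harmless, fold without the SHAPE data and search directly for other conserved complements, since both folds can miss a partner. Keep candidates even if they are reactive or paired locally. If none holds up, return to a weakly bound protein, which ordinary pulldowns can miss. UV crosslink in active extract before capture, with an inactive point mutant as the control.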